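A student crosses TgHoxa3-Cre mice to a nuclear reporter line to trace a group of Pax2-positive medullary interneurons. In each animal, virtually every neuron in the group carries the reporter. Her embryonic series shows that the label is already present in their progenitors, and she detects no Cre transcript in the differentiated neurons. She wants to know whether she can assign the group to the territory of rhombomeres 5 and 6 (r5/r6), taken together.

Start with how a neuron acquires label. Cre removes a stop cassette from the reporter, and every descendant of that cell inherits the change. Without late Cre expression, it follows that:

Labeled fraction ≈ fraction born inside the Cre domain × recombination efficiency.

A value near zero can therefore mean that the cells arose outside the Cre domain, which need not match the named segments. TgHoxa3-Cre reaches r5 and rostral r6 but leaves out caudal r6. A caudal r6 population would score zero however efficient recombination was in r5. Interpreting a negative would require MafB-Cre, checked to span all of r6.

A value near one is different. Neither factor can exceed one, so both must be close to one. Missing territory can remove label, but it cannot create any.

The student's neurons are nearly all labeled, and their label dates from the progenitor stage. She should divide reporter-positive, Pax2-positive cells by all Pax2-positive cells in the group for each animal, and report an r5/r6 origin as planned.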